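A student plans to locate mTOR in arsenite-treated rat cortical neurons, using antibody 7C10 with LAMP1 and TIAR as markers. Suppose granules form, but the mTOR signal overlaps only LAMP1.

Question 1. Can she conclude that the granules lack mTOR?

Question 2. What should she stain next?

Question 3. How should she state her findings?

Answer 1. That conclusion would mistake missing staining for missing protein. In HeLa cells under arsenite, 7C10 highlights late endosomes and lysosomes, but another mTOR antibody highlights stress granules.

Answer 2. Neurons need not match HeLa cells, so she should compare 7C10 with a rat-reactive antibody reported to stain granule mTOR. Each goes on its own identically stressed and fixed coverslip, with LAMP1 identifying lysosomes and TIAR identifying granules on both.

Answer 3. She should attribute every location to the antibody that showed it and call any disagreement antibody-dependent.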